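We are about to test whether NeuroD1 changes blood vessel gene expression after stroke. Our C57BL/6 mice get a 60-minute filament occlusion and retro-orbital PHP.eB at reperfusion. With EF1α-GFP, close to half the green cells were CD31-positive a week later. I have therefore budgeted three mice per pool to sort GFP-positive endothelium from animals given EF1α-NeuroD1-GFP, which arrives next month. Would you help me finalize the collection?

Hold off on that budget until you have piloted NeuroD1-GFP itself in stroke mice. Stroke makes GFP-only PHP.eB label vessels heavily, but with NeuroD1 aboard, labeling can be mostly neuronal by one week. Provisionally expect around one green cell in a hundred to be endothelial, which could leave you about fiftyfold short. That estimate rests on limited evidence, so measure your own.

1. Inject the new vector exactly as planned, with stroke and healthy GFP-only controls.
2. Examine days 3 and 7 and your endpoint. Stain for GFP, NeuroD1, CD31 and neuronal and glial markers, scoring core, peri-infarct and contralateral tissue separately.
3. Confirm recovery by cytometry. Mice per pool equals cells needed divided by (green cells recovered per mouse × endothelial fraction), calculated separately for each vector.
4. If that number is impractical, sort CD31-positive cells regardless of GFP in all groups. Test them for NeuroD1 RNA and vector genomes, since endothelium that looks dark can still carry the transcript and respond.

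Avoid falling back on comparing all green cells between vectors, because that would confound treatment with cell type.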